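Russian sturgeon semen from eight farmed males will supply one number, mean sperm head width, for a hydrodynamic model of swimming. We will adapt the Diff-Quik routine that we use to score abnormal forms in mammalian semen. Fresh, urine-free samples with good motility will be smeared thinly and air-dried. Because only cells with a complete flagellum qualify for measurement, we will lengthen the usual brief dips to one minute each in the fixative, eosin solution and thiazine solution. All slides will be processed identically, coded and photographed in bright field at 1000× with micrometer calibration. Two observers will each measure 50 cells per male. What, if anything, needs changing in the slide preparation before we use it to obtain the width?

The longer dips catch my eye first, since a minute in each solution might help reveal the flagellum but could also overstain the head and broaden its apparent edge. We could shorten them, but let's consider what the number is for. A swimming model needs the width of a hydrated head, whereas your mammalian routine only needs abnormal shapes to remain recognisable.

Before the dyes even arrive, the cell has dried against glass. The surrounding salts concentrate, water leaves, and surface tension can flatten the head. Then the alcohol fixative extracts lipids and dehydrates it, and the aqueous stains wet it again. Flattening could increase the width while shrinkage reduces it, and we have no reason to expect them to cancel. Nor can we borrow a mammalian correction, because sturgeon heads are differently built and come from much more dilute seminal fluid.

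Would the error be large enough to care about? The head is a narrow rod, roughly one to two micrometres across, so moving each edge by just 0.1 µm changes its width by 10–20%. I don't know the actual distortion, but that much is plausible. Drag on an elongated head would change less than proportionally, though cross-sectional area would change by roughly 20–40%.

Now compare that with your sampling. Even with 10% variation between cells, several hundred measurements bring the cell-sampling error to around half a percent. Coding, calibration and two observers are useful, but identical processing gives every slide the same bias. You could get a very precise width for a dried, stained head, and restoring the brief dips wouldn't remove that risk.

Do we need staining to recognise a complete flagellum, then? Phase contrast or differential interference contrast should show it in liquid. Sturgeon sperm also stay largely immotile in their own seminal plasma, so we can photograph them without fixing them. Optical blur still limits the edges, but it did on the smears too.

I would replace the smears with fresh, unstained wet mounts, diluted in each male's own cell-free seminal plasma and imaged by oil-immersion differential interference contrast, or phase contrast if that is what you have. Support the coverslip so it cannot squash the heads, and seal its edges against evaporation.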